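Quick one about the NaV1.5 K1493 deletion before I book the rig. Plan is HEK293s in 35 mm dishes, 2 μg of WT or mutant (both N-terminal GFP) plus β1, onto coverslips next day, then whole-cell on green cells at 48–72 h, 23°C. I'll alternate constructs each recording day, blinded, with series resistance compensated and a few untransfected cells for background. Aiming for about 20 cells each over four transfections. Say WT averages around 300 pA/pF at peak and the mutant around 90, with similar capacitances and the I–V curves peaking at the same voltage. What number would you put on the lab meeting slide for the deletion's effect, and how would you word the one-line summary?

I'd put a reduction of about 70%, with the line: "The K1493 deletion reduces peak NaV1.5 current density by about 70% in HEK293 cells (300 to 90 pA/pF), with no shift in the I–V peak."

Similar capacitances mean cell size isn't behind it, and the matching peak voltage argues against a large activation shift. Alternating constructs blind over four transfections covers day-to-day variation. The GFP could nudge expression or trafficking, but both constructs carry the same tag, far from residue 1493 in the sequence, so it's very unlikely to create a threefold gap. Show the individual cells by transfection, with a confidence interval, and go ahead and book the rig.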